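Macrophages lining the fluid cavities of an embryonic mouse brain cling to the wall with no tissue around them. During sectioning and staining they come away, possibly in rinses or transfers. The finished slide shows too few on the surface, and others apparently floating where they never were.

Enzymes held on zeolite particles by a binding peptide survive ordinary washing. After only mild crosslinking, however, a releasing solution still carries many away. Anyone assaying just the particles might conclude that the enzyme had been inactivated. In both cases, an attachment fails during handling, and relocation passes for a property of the specimen.

**Exercise**

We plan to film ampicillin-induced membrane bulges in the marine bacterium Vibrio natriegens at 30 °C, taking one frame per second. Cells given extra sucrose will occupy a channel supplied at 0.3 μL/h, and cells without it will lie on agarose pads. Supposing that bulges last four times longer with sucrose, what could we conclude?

**Solution**

One group exposes a lightly held structure to passing liquid, which may remove it from the setting that governs its behaviour. The bulge matches the macrophage or enzyme, and the parent cell is its support.

The analogy cannot give the direction of error. That comes from E. coli, where detached bulges cease growing and survive, probably contributing to the longer lifetimes under gentle perfusion. We should suspect the same in Vibrio, so the fourfold difference cannot yet be assigned to sucrose.

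Macrophages can be secured with agarose and enzymes with more crosslinker, but securing a bulge might change its rupture. Instead, run a sucrose-free control in the same channel, with identical flow, drug and medium switch. Count detachment separately, and give lifetimes both including and excluding detached bulges. Plot radius against time for the longest survivors: if separation is responsible, growth should level off after it.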